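An allergen analyst would reasonably think that one recovery factor serves for every concentration. I have been reading that antibody tests on baked food can recover a far smaller fraction of egg at trace levels, and nobody knows why. A factor from a concentrated reference therefore understates traces, however well replicates agree.

I also read about Bradyrhizobium swimming through soft agar. Anyone applying broth's threshold for visible cloudiness would call the clear zones almost vacant, yet they can hold dense living populations, possibly masked by the agar's haze. In both cases, a yardstick from familiar samples disguises how different the new ones are.

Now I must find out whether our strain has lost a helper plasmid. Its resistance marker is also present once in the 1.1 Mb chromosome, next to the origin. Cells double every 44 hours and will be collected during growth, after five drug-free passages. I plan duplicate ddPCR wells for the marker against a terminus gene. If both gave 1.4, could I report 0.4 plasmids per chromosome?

That subtraction assumes a background of 1, justified by rates from other organisms, and borrowed rates make my strain's replication seem as quick as theirs. Their fast forks are my concentrated reference or my broth, in logic if not in mechanism. They imply that very few chromosomes are caught midway through copying. If many are, I will credit extra chromosomal marker to a plasmid, and keep passaging a strain that is already cured.

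So I could not report that. Despite the 44-hour doubling, one copy near the origin can give 1.3–1.7 against the terminus, with replication the probable cause. I will count the marker against a single-copy chromosomal gene within 10 kb, outside the homology arms and absent from the plasmid. Replicate wild-type cultures, harvested at the same stage, will supply native site/neighbour as my baseline and neighbour/terminus as the positional bias. If marker/neighbour stays reproducibly above baseline, I will test for plasmid backbone.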